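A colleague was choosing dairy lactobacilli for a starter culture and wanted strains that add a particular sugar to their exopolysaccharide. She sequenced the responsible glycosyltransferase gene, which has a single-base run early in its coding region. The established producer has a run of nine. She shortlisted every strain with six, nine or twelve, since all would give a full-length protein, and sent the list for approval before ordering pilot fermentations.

Move the six- and twelve-base strains to "in frame, function unresolved", and count only genes matching the proven allele as active. Those strains lose or gain an amino acid, which can disable an enzyme despite full-length translation. Evidence for this is limited to one transferase, so test before discarding them. Assay the added sugar in several independent strains per length, with producer and frameshifted controls, confirming run length and the presence of the polymer. Approve a length only if the sugar consistently appears.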